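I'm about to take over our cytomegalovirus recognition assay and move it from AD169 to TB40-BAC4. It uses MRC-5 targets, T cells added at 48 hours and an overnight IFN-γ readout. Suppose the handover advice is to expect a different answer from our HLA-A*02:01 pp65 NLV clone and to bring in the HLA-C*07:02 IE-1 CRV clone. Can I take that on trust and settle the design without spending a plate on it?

No, I need that plate. The effect is real: an NLV clone can respond to AD169 and stay silent on fibroblasts already two days into TB40-BAC4 infection, while CRV recognition survives. But labs get differing results. Engineered pp65-specific cells kept with TB40-infected targets from the outset make IFN-γ, and a very active pp65 line can degranulate against Merlin-infected fibroblasts. With effectors and doses varying too, I can't put it all down to timing or write off pp65.

So I'll use our own stock at one dose, with T cells joining at either hour zero or hour 48. I'll sample each arm 24 and 48 hours later, without dilution. Uninfected, peptide-coated and AD169-infected MRC-5 go alongside. For a full-strength CRV control, the targets get 300 U/mL IFN-γ for the 72 hours preceding infection.

If everything works except pp65 on TB40-BAC4, my first try will be a longer unbroken co-culture. I'll book the pilot now and keep the NLV readout wherever our TB40-BAC4 actually triggers it.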